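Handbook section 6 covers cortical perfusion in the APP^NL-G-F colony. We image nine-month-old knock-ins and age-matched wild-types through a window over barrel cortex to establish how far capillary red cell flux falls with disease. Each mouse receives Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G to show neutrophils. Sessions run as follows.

1. Measure flux and count stationary shadows using dextran alone. Even non-depleting anti-Ly6G can raise flow in amyloid mice but not wild-types, probably by loosening adherent neutrophils, so identical dosing can hide part of the deficit.
2. Inject antibody last, for cell identification, because later stall counts may be low.
3. Report the pre-antibody deficit, since it represents untreated disease.
4. Reimage the same vessels in both genotypes, alongside vehicle-injected mice, and compare responses. Evidence is limited and labs disagree, so check whether our animals show the effect.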